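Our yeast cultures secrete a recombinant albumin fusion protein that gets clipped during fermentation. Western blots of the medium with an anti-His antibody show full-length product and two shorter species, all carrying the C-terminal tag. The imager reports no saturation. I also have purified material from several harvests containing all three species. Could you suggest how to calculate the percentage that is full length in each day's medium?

Start by comparing a blot of your purified mixture with a Coomassie gel of the same material. One tag per molecule does not guarantee equal antibody signal, even after denaturation, so an unsaturated blot can still exaggerate or conceal clipping. Support for this comes from limited observations, and your protein may show much bias or none.

Establish each species' boundaries by mass spectrometry and calculate its mass, M, from the sequence. Load matching dilution series and measure stain intensity C and blot intensity W where both are linear. Each species has an approximate response of r = W × M/C.

Mix the reference into denatured medium from a nonproducing culture to see whether those responses hold and how little of each species you can detect. For daily samples, divide every band by its own r. The full-length percentage is 100 times its corrected value divided by the corrected total, and it describes only these three tagged species.

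Confirm the calculation against a stained preparation from another harvest. If the three responses match within error, you can use raw band fractions.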